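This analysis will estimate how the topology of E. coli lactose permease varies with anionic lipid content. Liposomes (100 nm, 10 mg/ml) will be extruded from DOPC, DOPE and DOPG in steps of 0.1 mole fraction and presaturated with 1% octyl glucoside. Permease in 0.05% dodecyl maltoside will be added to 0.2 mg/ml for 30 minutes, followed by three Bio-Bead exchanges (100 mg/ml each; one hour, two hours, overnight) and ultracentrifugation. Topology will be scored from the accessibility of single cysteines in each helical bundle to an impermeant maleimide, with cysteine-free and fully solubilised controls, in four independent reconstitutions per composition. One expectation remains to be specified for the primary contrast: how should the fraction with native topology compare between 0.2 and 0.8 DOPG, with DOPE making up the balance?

I first wonder what the detergents leave behind, since either could alter bilayer packing. There is 10 mg/ml of octyl glucoside and at most 0.5 mg/ml of dodecyl maltoside. At roughly 100 mg per gram, the three bead portions can bind about 30 mg/ml, and the last acts overnight. Residue would have to rival a 60 percentage point change in lipid composition, which traces are unlikely to do. The beads also take some lipid, but hardly enough to bring these compositions together.

Next I consider what DOPG does to labelling. Its negative charge lowers surface pH, slowing the reaction of cysteine with maleimide, so an exposed site could look partly protected. However, that would depress labelling in both bundles, whereas inversion changes one bundle relative to the other. It might shift the percentages, but is unlikely to reverse the comparison.

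That leaves the intended effect. DOPE dilutes the negative surface charge and supports the native arrangement, while abundant anionic lipid with little PE favours inversion of the N-terminal bundle.

I would therefore specify a higher native fraction at 0.2 DOPG than at 0.8, with mostly native protein at 0.2 and substantially more inverted or misinserted protein at 0.8.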